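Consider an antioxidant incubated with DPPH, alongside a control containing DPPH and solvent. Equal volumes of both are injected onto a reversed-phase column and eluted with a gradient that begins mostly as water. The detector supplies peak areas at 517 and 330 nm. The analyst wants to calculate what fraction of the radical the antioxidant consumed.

Let C be the initial DPPH concentration and x the concentration scavenged. The separation reduces a further amount, L, to DPPH-H. Treating L as fixed, with response factor k, the control's 517 nm area is k(C − L) and the sample's is k(C − x − L).

Apparent inhibition is therefore x/(C − L), which exceeds the true x/C by the factor C/(C − L). Since L can be several tenths of a millimolar, and occasionally 1 mM, plate-assay concentrations probably leave no peak. C must greatly exceed L.

To recognise that condition, suppose a small fraction f of the reagent also appears as DPPH-H regardless. The radical-to-reduced ratio then follows approximately (C − L)/(L + fC), rising at first and flattening as L loses importance.

Hence, inject DPPH alone across 0.5–3 mM with the intended gradient and volume. Plot radical area at 517 nm over DPPH-H area at 330 nm, exclude detector saturation, and select C on the plateau. Begin with 2.5 mM, but verify it, because this model is simplified and L varies.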